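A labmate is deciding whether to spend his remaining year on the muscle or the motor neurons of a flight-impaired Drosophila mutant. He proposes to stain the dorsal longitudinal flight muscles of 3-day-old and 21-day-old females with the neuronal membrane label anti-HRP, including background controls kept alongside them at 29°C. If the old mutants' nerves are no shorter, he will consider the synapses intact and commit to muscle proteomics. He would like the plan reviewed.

He should score synaptic markers before ruling out the synapse. In several flight-impaired mutant lines, aging females show steady or increasing nerve length on these muscles alongside a falling fraction of marker-positive boutons (terminal swellings). His rule would wrongly clear every such line.

He should co-stain at least four flies per group for Synapsin, select boutons blind in the anti-HRP channel, and calculate the percentage positive per fly. He should also trace length, since some lines shorten, and test flight. What counts is the mutant's change with age relative to its background's. If neither anatomical readout changes but flight fails, he should examine postsynaptic dPak, muscle and physiology.

"What makes the markers disappear?" he asks. "And would you tell me something different depending on the answer?"

Synaptic deterioration is the likely cause, although poor staining of aged mutant tissue remains possible. That affects how firmly he can interpret a loss, but length cannot clear the synapses in either case. If Synapsin drops beyond controls, he should add dPak and keep the neurons in his project.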